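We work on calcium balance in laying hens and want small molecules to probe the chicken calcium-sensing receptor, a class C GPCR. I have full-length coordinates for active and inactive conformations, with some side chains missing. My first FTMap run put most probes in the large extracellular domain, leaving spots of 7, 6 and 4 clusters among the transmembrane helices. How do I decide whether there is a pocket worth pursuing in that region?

Remap the seven-helix domain alone, and select pockets by how they rank within each conformation. Do not hold them to the 16 clusters expected of druggable sites in soluble proteins. Potent GPCR modulators can occupy sites whose strongest hot spot draws only 7 to 13, probably in part because many cavities compete for a limited supply of probes.

1. Cut away the extracellular domain, which is absorbing your probes, and build the absent side chains so that gaps don't pose as pockets.
2. Send each prepared structure to FTMap and FTSite. The former orders single hot spots by cluster count, while the latter combines neighbors and orders them by contacts with the protein.
3. Retain a pocket when either program puts it among its best three. FTMap starts numbering at zero, so that means spots 0 to 2.
4. Give the rest a second look by adding together spots in the same cavity whose centers fall within roughly 5 Å. Retain any pocket that then climbs into the best three. This step is only lightly supported, so inspect each merger by eye.
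5. Repeat for every conformation and carry forward pockets that succeed even once. Higher counts can decide what you test first, but no smaller minimum has been validated.
6. Superpose experimentally observed ligands and lipids to recognize sites that are already explained. Lipid sites can top the list.

Calibration matters for your family, because deep class C pockets can fall around fourth to sixth in FTMap. Take class C structures with bound modulators, delete the modulators, and process them identically. Score a hot spot within 5 Å of the deleted ligand as a hit, and loosen your rank limit if known sites fall outside it.

Any survivor still needs binding experiments. Structures without a bound modulator may reveal pockets less readily, and an empty lipid-facing surface rules out nothing, since neither program is parameterized for that environment.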